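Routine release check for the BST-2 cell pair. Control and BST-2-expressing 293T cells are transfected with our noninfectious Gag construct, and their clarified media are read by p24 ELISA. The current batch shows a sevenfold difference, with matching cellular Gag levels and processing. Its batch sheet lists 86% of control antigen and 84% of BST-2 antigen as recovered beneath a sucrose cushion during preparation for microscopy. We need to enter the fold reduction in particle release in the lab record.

Use the ELISA ratio as it stands.

1. Read the recoveries on the batch sheet. Clarified medium misleads when tethering leaves mostly free p24 in the restricted sample. Its ratio is then only a probable lower limit, and 5–8-fold may stand for around 20–40-fold in particles. Here, nearly all the antigen sediments in both samples, so that cause is absent.
2. Divide control p24 by BST-2 p24 as usual. The pellet ratio would be 7 × 0.86 / 0.84, or about 7.2, so another spin would not change the conclusion.
3. Note that cellular Gag and processing match. Unequal expression or cleavage could shift the ELISA signal, but neither calls for adjustment in this batch.
4. Record an approximately sevenfold reduction in release. State the usual assumption of comparable Gag per particle, because the assay measures protein.
5. Check the recoveries again whenever the cells or construct change. Labs disagree on how much free antigen matters, and these values describe only this setup.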